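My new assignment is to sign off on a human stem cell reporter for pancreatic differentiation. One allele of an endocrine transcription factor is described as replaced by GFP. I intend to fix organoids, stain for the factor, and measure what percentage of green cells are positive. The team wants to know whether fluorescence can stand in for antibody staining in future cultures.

Most people would start with that percentage and accept anything near a hundred. But if the edit leaves some native codons joined to GFP, my antibody might detect the reporter itself, guaranteeing a high score. Such staining is known in a mouse retinal BAC line, so I should check this knock-in.

My priority is to sequence from the 5′ untranslated region into GFP and see whether any retained residues fall within the immunogen. Alongside that, I will stain edited and parental organoids together, leaving out anti-GFP, and compare the patterns.

For now, an independent endocrine marker gives me a workable comparison. I will pair it with the factor in parental organoids and with GFP in equally old edited ones, allowing for other cells it labels. At two stages, I will divide each double-positive count by the factor or GFP total, and separately by the marker total. Matching fractions would support population agreement only. I will sign off on direct overlap only if the reporter lacks the antibody's epitopes and staining matches the parental pattern.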